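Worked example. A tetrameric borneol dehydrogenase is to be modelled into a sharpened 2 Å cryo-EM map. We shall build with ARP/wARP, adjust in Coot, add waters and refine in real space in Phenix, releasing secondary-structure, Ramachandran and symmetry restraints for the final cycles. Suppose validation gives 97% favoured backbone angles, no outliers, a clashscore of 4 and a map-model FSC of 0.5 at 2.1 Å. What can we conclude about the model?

The model has sound geometry and fits the map to about its stated resolution, so it is suitable for interpreting the fold, subunit contacts and well-resolved side chains.

Could releasing the Ramachandran restraints have left an unrealistic backbone? That happens when density is too weak to fix peptide orientations, but at 2 Å most carbonyls are visible. Any substantial drift would also appear as outliers. There are none, and 97% favoured is close to what good crystal structures achieve at this resolution. These figures are more informative because the final cycles did not enforce them. A clashscore of 4 indicates good packing, and the FSC crossing at 2.1 Å closely matches the map's resolution.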